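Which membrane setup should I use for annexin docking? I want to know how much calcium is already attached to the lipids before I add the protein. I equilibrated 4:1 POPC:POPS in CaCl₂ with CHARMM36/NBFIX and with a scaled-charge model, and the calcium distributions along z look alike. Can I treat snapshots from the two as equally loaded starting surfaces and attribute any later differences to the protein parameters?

You cannot tell yet. A z distribution lumps together calcium gripping a lipid and calcium surrounded by water at the same height. NBFIX changes the balance between those states, so you might blame the protein for a difference already present in the membrane.

Select the phosphate, ester carbonyl and serine carboxylate oxygens. The carboxylates are essential because NBFIX calcium can favour them. Find the first minimum of each Ca–O radial distribution function, near 0.325 nm, and count the distinct ions within that periodic distance of your selection. Average over time and divide by all lipids. Compare the models at matching bulk calcium, estimated as 55.5 M × ions/waters far from the bilayer, adding runs if necessary. Check contact durations and repeated unbinding too, then choose snapshots with typical counts.

Do not assume that NBFIX will give the emptier surface. It binds much less on pure PC, but with PS its affinity can be similar or even higher. The evidence there is limited, so let the counts on your own mixture decide.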